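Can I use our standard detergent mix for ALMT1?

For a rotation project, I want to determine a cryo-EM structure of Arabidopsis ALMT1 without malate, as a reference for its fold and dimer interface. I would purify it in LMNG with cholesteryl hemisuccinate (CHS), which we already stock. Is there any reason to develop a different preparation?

Your mix is fine for this. The concern with CHS comes from ALMT9 in detergent, where it lodges in the pore's lateral openings and its succinate occupies malate sites, confounding comparisons with and without ligand.

You want malate-free ALMT1. That channel lacks those openings, and its malate-free structure is essentially the same in LMNG with CHS as in glyco-diosgenin. Purify it in your usual mixture, take the dimer peak from gel filtration, and freeze your grids.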